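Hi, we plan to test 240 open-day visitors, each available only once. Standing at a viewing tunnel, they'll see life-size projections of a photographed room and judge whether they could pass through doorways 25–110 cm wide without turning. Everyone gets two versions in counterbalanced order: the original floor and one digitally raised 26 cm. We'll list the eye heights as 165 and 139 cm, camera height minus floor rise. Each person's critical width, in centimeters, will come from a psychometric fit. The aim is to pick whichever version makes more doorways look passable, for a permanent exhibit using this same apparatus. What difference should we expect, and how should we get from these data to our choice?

Observers judge doorway width partly relative to eye height, which the horizon specifies within a scene. If visitors take the raised floor to be the one they stand on, widths should look larger by 165/139, or about 1.19, and critical width should fall by about 16%. For an illustrative original threshold of 50 cm, that gives 42 cm, a drop of 8 cm. Familiar objects and cues to the screen's distance will probably weaken the effect, so a few centimeters is a reasonable guess.

The most plausible error is that the listed heights are not those visitors experience. People differ in stature, the tunnel constrains their viewpoint, and some may see the raised floor as a platform. This would matter for estimating how strongly perception scales with eye height. Here, however, the heights only label two images. Neither enters the psychometric fit, and the exhibit will use the same apparatus, so any such effects are part of what is being chosen.

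Differences in body width are controlled because each visitor sees both versions, and counterbalancing distributes practice and fatigue evenly. The 25–110 cm range should bracket nearly everyone's threshold, even after the full predicted shift. A single visit is also enough. If individual differences had a standard deviation as large as 8 cm, 240 visitors would give a standard error near 0.5 cm and a 95% interval of about ±1 cm.

There is consequently little risk of choosing a materially worse version, and the study can run as designed. Subtract each visitor's raised-floor critical width from their original-floor value, and calculate the mean difference with its confidence interval. Choose the version with the smaller mean critical width, since more doorways exceed that threshold. This will probably be the raised floor, although an interval tightly surrounding zero would mean that either serves the exhibit.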